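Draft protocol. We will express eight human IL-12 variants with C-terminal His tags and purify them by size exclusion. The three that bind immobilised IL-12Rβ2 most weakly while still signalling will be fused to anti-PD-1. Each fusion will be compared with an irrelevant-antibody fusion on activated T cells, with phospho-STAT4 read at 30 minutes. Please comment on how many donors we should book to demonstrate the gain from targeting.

Comments. Donor numbers depend on the size of that gain, and you are choosing candidates against only part of their receptor. A lone component can understate binding because its usual neighbours add contacts. Some nanobodies, which are small antibody fragments, seem not to bind their receptor on cells until a drug is present to complete the site.

Your missing neighbour is IL-12Rβ1. A p35 mutant can bind IL-12Rβ2 poorly yet bind cells well, probably through p40, and then gain almost nothing from an antibody anchor. Extra donors would not fix that. The evidence covers few designs, but it favours choosing mutants that have lost binding to intact cells.

1. Before making fusions, titrate all variants and wild type from 10 pM to 1 µM on cells with both chains. Detect the tag by flow cytometry and subtract receptor-negative background.
2. Keep variants with strongly reduced binding that still signal at high doses. If none qualifies, mutate the p40 interface.
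3. Run a pilot, dividing the control fusion's EC50 by the targeted fusion's.
4. Book donors according to that ratio and its variability.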